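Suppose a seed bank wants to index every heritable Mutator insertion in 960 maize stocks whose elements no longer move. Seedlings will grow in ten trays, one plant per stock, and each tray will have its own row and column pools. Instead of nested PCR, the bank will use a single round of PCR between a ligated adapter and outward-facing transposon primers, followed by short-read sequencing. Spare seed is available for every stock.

**1. Should a site need both junctions and a typical read count?**

Not by default. With high-cycle nested PCR, roughly a quarter of maize Mutator sites are one-ended, and counts range several hundredfold among insertions, apparently reflecting amplification efficiency. Those requirements discard such one-ended sites and the weak ones. A single round might be more even, so the bank should measure its own end bias.

**2. What evidence can replace those requirements?**

Recurrence across pools can. In nested libraries, insertions seen in both row and column usually agree within twofold. Take row and column tissue from opposite leaves, which a somatic insertion is not expected to share. Merge ends by moving reverse-read starts eight bases left, sum their reads, and normalize to pool totals. Call sites occupying exactly one row and one column, without demanding twofold agreement.

**3. What settles the final filter?**

Run locus-specific PCR on about 20 one-ended or weak calls and 20 strong, two-ended ones, using several siblings each. The bank should index the weaker class if it confirms about as often, and otherwise require individual confirmation.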